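A hasty observer would discard a mouse stem-cell model of the blood-brain barrier that still leaks after two days, when many human models are at their tightest. Yet the mouse cells, for unknown reasons, need about a week to seal. Whenever a timetable is inherited from something quick, a slower process risks being recorded as one that never occurs.

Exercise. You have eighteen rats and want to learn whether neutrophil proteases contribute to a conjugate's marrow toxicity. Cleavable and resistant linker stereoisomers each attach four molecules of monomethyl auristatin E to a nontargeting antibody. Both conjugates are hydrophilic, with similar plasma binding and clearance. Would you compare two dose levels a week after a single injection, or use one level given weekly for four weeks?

Solution. The one-week screen is the counterpart of the human cell schedule. It suits a fast event, acute marrow injury, which appears to depend mainly on hydrophobicity and nonspecific uptake. Injury from cleavage is the counterpart of the mouse barrier, since it seems to emerge later. With the fast component matched, the first design may show no difference, and you would wrongly conclude that proteases are irrelevant.

The resemblance is one of timing only. The barrier matures under routine feeding, but this injury probably accumulates with each exposure, so postponing the blood sample may not be enough.

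Take the second design. Assign six rats each to vehicle and the two conjugates, and give 10 mg/kg intravenously on days 1, 8, 15 and 22. Count neutrophils and reticulocytes before dosing on days 8 and 22, and again on day 29. Continue even if day 8 shows nothing, and judge cleavage by the late counts and day 29 marrow cellularity.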